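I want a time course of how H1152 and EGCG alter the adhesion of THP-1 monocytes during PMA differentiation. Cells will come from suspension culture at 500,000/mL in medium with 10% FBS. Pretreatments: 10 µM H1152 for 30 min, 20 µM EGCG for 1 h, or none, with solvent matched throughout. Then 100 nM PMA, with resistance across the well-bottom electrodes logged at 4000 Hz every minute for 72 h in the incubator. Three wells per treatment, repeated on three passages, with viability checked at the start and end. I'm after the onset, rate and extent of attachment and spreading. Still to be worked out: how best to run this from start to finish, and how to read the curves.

At 4000 Hz, cell membranes largely block the current, forcing it under and between cells. Resistance therefore rises as cells cover the electrodes and press closer to them. Round THP-1 cells that have merely settled add little, so PMA-driven attachment and spreading should give a clear rise from a low baseline.

I'll prepare all wells identically, equilibrate them with complete medium in the incubator, and record a stable cell-free baseline. Each run will include medium-only wells and cells without PMA, with treatment positions varied between passages. Using one counted suspension, I'll start EGCG at 60 min and H1152 at 30 min before PMA, keeping solvent and handling matched. Then I'll add PMA to 100 nM, mix and immediately seed equal volumes, leaving the compounds present. About 400 µL in a 0.8 cm² well gives 200,000 cells, roughly enough to cover it. Everything should be prewarmed, the EGCG freshly made, and the array left undisturbed in a humidified incubator for 72 h. At the end, I'll photograph the wells and check viability in both attached and floating cells.

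For analysis, I'll subtract each well's baseline, count time from PMA addition and disregard the brief handling transient. Onset is the first sustained rise above the no-PMA wells, using one threshold throughout. Rate is the steepest slope of the smoothed curve. Extent is the peak or plateau, reported alongside values at 24, 48 and 72 h. The three wells are averaged within each passage, and treatments compared with their own passage's PMA control, giving n = 3.

I expect the control to rise within hours and approach its maximum over roughly one to two days. A later rise to the same plateau means delayed adhesion. A lower plateau with preserved viability means less attachment or spreading, which the photographs will help distinguish. An earlier, steeper or higher curve means enhancement.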